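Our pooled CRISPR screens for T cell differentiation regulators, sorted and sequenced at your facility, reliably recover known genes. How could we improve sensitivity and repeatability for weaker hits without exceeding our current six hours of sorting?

I'd put the same six hours into a smaller, focused library with independent biological replicates. Weak hits are usually limited by cells recovered per guide and by variation between cultures.

At 10,000 events per second, six hours is about 200 million events before setup and losses. If 20% are live, transduced cells and you collect 15% tails, each bin gets at most 6 million cells. That is only 75 per guide for 80,000 guides, but 1,200 for 5,000.

In order of likely benefit, I would make these changes:

- Rescreen 500 to 1,000 genes, chosen with a generous cutoff, using four to six guides each. Include about 250 control guides and some known weak regulators to measure sensitivity.
- Run three replicates from separate mice or donors and transductions, at two hours each. Aim for at least 500 cells per guide per bin, and 1,000 per guide throughout culture.
- Enrich before sorting by drug or magnetic selection for the vector, and remove dead cells. Going from 20% to 80% useful events quadruples coverage.
- Collect the top and bottom 15 to 25% of your marker, since extreme tails leave too few cells. Ask us to test a yield mode if aborts are high.
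- Titrate polarising cytokines to give roughly 30 to 50% differentiation, because saturating conditions hide modest effects.
- Amplify all the recovered DNA across parallel PCRs, and sequence to about 500 to 1,000 reads per guide. Analyse bins paired by replicate, for example in MAGeCK, and keep an unsorted sample to flag growth effects.

If you must stay genome-wide, combine a compact library with pre-enrichment, then retest borderline hits. With a good surface marker, magnetic separation can replace sorting, at some cost in resolution.

Before starting, repeat the PCR on two aliquots of leftover DNA. Disagreement points to template input or amplification, while agreement despite poor biological replicates points to culture or cell sampling.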